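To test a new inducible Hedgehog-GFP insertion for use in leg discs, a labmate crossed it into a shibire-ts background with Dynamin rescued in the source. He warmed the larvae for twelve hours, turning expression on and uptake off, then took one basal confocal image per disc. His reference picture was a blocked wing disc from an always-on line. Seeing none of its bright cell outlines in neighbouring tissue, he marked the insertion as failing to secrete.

These images cannot justify discarding the line. The reference tissue was loaded with Hedgehog before uptake stopped. In wing discs, protein made only from the onset of the block lacks those basal outlines and collects in puncta weighted towards the apical side. A working insertion could therefore look empty basally. He should record the whole epithelial thickness and lumen every 0.5 µm, then search orthogonal views for puncta outside the source. Leg discs may behave differently, so he needs uninduced and always-on leg discs as his own comparison.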